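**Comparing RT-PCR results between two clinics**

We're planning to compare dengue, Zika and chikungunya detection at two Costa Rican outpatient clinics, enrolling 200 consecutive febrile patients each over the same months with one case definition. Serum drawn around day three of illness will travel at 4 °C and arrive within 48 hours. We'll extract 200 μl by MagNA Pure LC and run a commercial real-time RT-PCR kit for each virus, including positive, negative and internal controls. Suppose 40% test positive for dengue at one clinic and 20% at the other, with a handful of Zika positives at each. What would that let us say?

The supposed results correspond to 80 and 40 dengue positives, a difference of 20 percentage points with a 95% confidence interval of roughly 11 to 29. The question is whether the procedure could create that gap.

Infections with viruses outside the panel would be scored negative. That leaves some fevers unexplained, but those patients are still correctly classified for the three targets. A large outbreak of another illness could lower one clinic's dengue percentage by enlarging its denominator, which matters for inferring incidence but leaves the measured proportion valid.

Unequal sensitivity is the other candidate, but one clinic would have to miss half the cases that the other would detect. Day three falls within the usual dengue viraemia, viral RNA keeps adequately in serum for 48 hours at 4 °C, and extraction and assays are shared and controlled. A loss that large is implausible.

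The results would therefore show that detectable dengue was about twice as common among febrile patients at one clinic during those months, with a ratio of roughly 1.4 to 2.8. Zika was present among patients at both, but too rarely to compare, and its low viraemia makes some undercounting likely. The figures would not establish community incidence or the causes of the remaining fevers.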